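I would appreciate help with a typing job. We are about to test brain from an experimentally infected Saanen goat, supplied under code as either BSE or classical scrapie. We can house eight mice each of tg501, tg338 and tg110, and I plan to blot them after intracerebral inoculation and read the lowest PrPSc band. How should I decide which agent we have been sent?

Compare transmission as well, because scrapie often gives BSE-like 19K in tg338 and tg110, and goat BSE can give 21K in ARQ mice, specifically tgShpIX. Use one homogenate throughout. Multiply each line's fraction positive by its mean survival score: 1.00 before 200 days, then 0.83, 0.67, 0.50 and 0.33 per successive hundred, and 0.17 from 600. Blot each positive brain. Call BSE if tg338 trails both other lines by about 0.5 or more and tg110 PrPSc is mostly diglycosylated. Call scrapie only when both readouts support it, and otherwise report inconclusive.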